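Comparing disease genes with random genes is meant to show whether disease genes occupy special places in an interaction network. It usually exaggerates, because they cluster in biological functions that have unusual connections anyway, with or without disease.

Scores for antibody targeting of gut bacteria also carry a passenger. They can vary with the imbalance in sequencing depth between coated and uncoated fractions, possibly through loss of rare sequences. Both comparisons let an unmatched trait into the result.

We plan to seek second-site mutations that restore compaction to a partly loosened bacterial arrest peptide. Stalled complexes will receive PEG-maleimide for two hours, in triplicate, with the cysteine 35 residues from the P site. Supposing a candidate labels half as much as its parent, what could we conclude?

A lone score cannot separate its contributors, so a change in either gets credited to the intended one.

| Score | Intended property | Other input |
|---|---|---|
| Connectivity | Disease role | Gene function |
| Coating index | Targeting | Depth imbalance |
| Low labelling | Compaction | Low exposed plateau |

We could conclude only that this cysteine is less accessible. Plateaus vary by construct, and both extended and compact variants can have low ones, so the apparent rescue might be looser still.

To assign compaction, scan parent and candidate from position 45 inward to 20 in five-residue steps. Express labelling as a fraction of each one's own plateau. Accept the candidate if its halfway point lies further from the P site than its parent's.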